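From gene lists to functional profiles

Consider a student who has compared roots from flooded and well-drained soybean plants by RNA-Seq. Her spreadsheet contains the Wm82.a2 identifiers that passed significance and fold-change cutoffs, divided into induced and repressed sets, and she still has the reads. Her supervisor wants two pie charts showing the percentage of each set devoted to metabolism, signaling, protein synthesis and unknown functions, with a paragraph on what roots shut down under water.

The annotation version matters here, because dozens of Wm82.a2 "genes" are pieces of ribosomal DNA. They collect leftover rRNA reads, so unequal carryover can send them through the cutoffs together, all in one direction. Should they form a quarter to a third of that set, they will swell whichever slices receive them and shrink every other percentage.

Establish the denominator before drawing anything. Descriptions can be absent or misleading, so align the transcripts to nuclear and organellar rRNAs, starting at roughly 90% identity across 100 bases. Tabulate both sets with and without the matches. Compare the proportion of rRNA reads between treatments, then exclude the matching models and repeat normalization and testing with one entry per locus. For each direction, calculate:

Category percentage = 100 × non-rDNA hits in the category / all non-rDNA hits.

Give ribosomal protein genes their own slice, since they yield real messengers. How often this distortion occurs is not well established. With low, balanced rRNA proportions, the charts should barely change, which the student can verify by drawing both versions.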